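Barriers can make a sound procedure fail in the least accessible part of a sample.

In tadpole tails, RNA stains reach the notochord, a dense supporting rod, through a fresh cut. Once healing seals that entrance, staining weakens even where the RNA persists, so expression appears to fall.

When proteins are aggregated on beads, a cool overnight digestion identifies fewer than a short, hot one, possibly because the enzyme cannot reach inside. The fragments that emerge still look well cut. Both procedures seem successful if judged on accessible material.

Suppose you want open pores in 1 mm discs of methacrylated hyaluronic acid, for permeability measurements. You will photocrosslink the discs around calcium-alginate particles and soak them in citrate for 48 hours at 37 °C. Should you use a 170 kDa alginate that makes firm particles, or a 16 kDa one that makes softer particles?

Again the target is buried, and the surrounding material limits what can pass.

| Role | Tail | Beads | Disc |
|---|---|---|---|
| Barrier | Sealed rod | Possibly the aggregate | Crosslinked network |
| Traffic | Stain inward | Enzyme inward | Alginate outward |
| False comfort | Fresh cuts stain | Fragments look digested | Loose particles dissolve |

Retained alginate could obstruct pores and make you underestimate permeability. Because the traffic is outward, the thing to change is the size of what must leave.

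Choose 16 kDa. In gelatin methacryloyl, 170 kDa alginate can survive two days of citrate washing, probably because of its length, whereas short chains can clear. To make more, stir 20 mg/mL alginate at 80 °C for three days. Evidence from different laboratories is mixed, and your matrix is different, so image fluorescently labelled pilots of both grades, checking that the centres empty.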